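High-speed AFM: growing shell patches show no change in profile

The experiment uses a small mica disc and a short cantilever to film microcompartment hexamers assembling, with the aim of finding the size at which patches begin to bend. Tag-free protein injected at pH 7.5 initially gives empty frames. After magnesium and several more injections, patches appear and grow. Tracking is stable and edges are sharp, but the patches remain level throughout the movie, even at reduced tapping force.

Likely cause: The steps that restored binding may have hidden the bending. Direct adhesion can hold a sheet flat against mica, and faster or gentler scanning does not release it.

Remedy: Switch to protein that retains its histidine tag and linker, which can act as a flexible, positively charged tether. Rinse the magnesium out of the chamber, cleave fresh mica and use pH 6.5 buffer without divalent cations. Choose MES or phosphate for carboxysome proteins. Start near 50–100 ng, adjusting for the small disc until you obtain separate islands. If frames stay empty, lower the pH by half a unit or add a little protein. Allow tens of minutes for assembly.

Verification: Measure heights against bare mica. A tethered layer may stand about a nanometer taller than the protein itself. Follow patch width and rim rise in individual frames, and avoid averaging over minutes because patches remodel.

Limits: Some proteins remain flat when tethered. The separate effects of tag, magnesium and loading are uncertain, so vary them individually if you need the cause.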